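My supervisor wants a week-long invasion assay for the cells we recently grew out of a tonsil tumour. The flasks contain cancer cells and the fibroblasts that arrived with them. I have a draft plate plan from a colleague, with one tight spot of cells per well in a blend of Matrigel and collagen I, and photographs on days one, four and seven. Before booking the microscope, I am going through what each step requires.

The day-seven photograph is what worries me. Fibroblasts packed into collagen become contractile, and the gel may be gone after about five days. Day four could look fine and give no warning. Reducing the collagen is a gamble, since no dependable lower limit is known.

So I am rewriting the plan with only Matrigel, at 4 mg/mL. With ordinary serum medium that would give small, non-invasive balls, so the feed must change as well. It will be half complete Endothelial Cell Growth Medium 2 and half medium conditioned by tumour fibroblasts. I will collect the latter from 80–90% confluent flasks in DMEM/F12 with 10% fetal bovine serum, spin it, filter it at 0.22 µm and bank it at −80°C.

Each 96-well position gets a 30 µL base, set for two hours, then a 5 µL surface spot of 5,000 cells. Experience with this approach is narrow, so I will first confirm that untreated wells invade, keep an intact gel and retain both cell types through day seven.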